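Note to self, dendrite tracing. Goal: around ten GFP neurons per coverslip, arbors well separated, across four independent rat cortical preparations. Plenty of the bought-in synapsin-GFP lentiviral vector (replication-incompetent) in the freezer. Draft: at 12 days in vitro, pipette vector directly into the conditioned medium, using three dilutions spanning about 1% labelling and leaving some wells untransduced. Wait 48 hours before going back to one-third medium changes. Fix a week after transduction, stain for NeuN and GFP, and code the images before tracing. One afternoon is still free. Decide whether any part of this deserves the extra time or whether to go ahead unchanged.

Ten labelled neurons at 1% implies a thousand neurons on the coverslip. The note gives no plating density, but an ordinary cortical culture on a 12 mm coverslip carries something like 30,000 to 100,000. At 1%, that means 300 to 1,000 green cells, thirty to a hundred times the goal.

Could I simply pick ten isolated ones from those? Five hundred cells scattered over about 110 square millimetres have nearest neighbours roughly 240 µm away on average. By day 19, dendrites can reach 200 to 300 µm from each soma, so most arbors would overlap, with labelled axons running through them. Choosing the few clean examples would also favour small cells. With ten per coverslip, neighbours would typically be well over a millimetre apart.

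The fraction I need is therefore about 0.01 to 0.03%. Three dilutions around 1% are unlikely to get there, since even tenfold steps bottom out at 0.1%. Having plenty of vector is no help when the difficulty is adding little enough.

Would further dilution make the cells too dim? At 1%, nearly every positive cell already carries a single copy, so going lower changes their number and hardly their brightness. A week of expression plus GFP staining should be adequate. The vector cannot replicate, so labelling won't spread, and synapsin with NeuN covers cell identity. Keeping conditioned medium and pausing feeds for 48 hours is gentle, while coded images and four preparations address bias and replication. None of that needs the afternoon.

What remains uncertain is how the supplier's titre translates to these neurons, and a dilution series can absorb much of that if it is centred properly. Chance alone will scatter an average of ten by about three either way, which is tolerable.

I'll use part of the afternoon to recalculate the doses from my actual plating number, centring on ten transduced neurons per coverslip, with fivefold steps either side made by serial dilution. For 50,000 neurons, that means about 0.004%, 0.02% and 0.1%. Everything else goes ahead as drafted.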